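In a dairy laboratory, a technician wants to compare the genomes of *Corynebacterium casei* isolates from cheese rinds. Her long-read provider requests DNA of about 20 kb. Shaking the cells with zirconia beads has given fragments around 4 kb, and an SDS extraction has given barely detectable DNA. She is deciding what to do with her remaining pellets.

**Why did neither extraction suffice?** Beads shear DNA, and corynebacterial envelopes can withstand detergent.

**What should she try?** She should combine Zymolyase (15 units/ml) with lysis buffer containing DTT (5 mM), SDS, Triton X-100 and Tween-80 (2% each), incubating for 30 minutes at 50°C and then 3 hours at 37°C.

**Why might a yeast-lysing reagent work without yeast glucan?** It also contains protease, possibly explaining why this combination can free roughly 20 kb DNA from *C. glutamicum*. Success in her species is uncertain, so she should first compare yield and size with and without enzyme.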